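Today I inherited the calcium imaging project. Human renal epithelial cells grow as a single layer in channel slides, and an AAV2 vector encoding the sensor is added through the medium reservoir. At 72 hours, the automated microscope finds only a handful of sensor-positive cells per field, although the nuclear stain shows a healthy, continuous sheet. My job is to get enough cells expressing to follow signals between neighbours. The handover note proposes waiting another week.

These cells already touch the medium, so access seems fine. Before spending a week waiting, I should question the capsid. AAV2 often leaves most cultured renal cells unlabelled, whereas AAV6 can cover almost a whole sheet. I will put the same sensor cassette in both, dose parallel channels at 100,000 vector genomes per cell, and leave another untreated to set the threshold. On day three I will divide positive cells by total nuclei. I have little evidence for these slides specifically, so that count will decide whether we switch.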